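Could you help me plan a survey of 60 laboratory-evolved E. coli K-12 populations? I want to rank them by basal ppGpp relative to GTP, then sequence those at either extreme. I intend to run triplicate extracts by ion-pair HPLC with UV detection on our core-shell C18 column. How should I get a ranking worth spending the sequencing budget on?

Your ranking needs a separate anion-exchange measurement of ppGpp, from about 5 OD600 units per sample. Ion-pair UV typically cannot see basal levels.

Your C18 may also look spent early, since one such packing is known to split ppGpp after 30–50 runs despite reportedly lasting about 250. Routine washing with 50 mM EDTA at pH 8.0 restores the shape, though not reliable quantification. Check the pH rating and flush with mostly water on either side. Then choose populations by dividing anion-exchange ppGpp by GTP from the washed C18.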